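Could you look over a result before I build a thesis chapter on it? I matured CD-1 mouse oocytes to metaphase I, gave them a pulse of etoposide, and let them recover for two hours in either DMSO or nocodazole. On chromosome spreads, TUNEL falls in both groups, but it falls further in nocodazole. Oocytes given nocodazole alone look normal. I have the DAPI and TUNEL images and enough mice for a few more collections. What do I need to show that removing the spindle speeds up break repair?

Your nocodazole group probably still carries breaks that TUNEL is missing. When damaged bivalents recover without microtubules, they become disorganised, and their signal can fall below that of repairing controls while damage persists. The labelling enzyme probably cannot reach the ends, although this has not been measured directly. Your drug-only oocytes cannot reveal the problem, because the disorganisation needs damage and spindle loss together.

1. Reopen your DAPI images with the TUNEL channel hidden, and score the fraction of cruciform bivalents per oocyte. If the recovery groups differ in shape, distrust their intensity comparison.
2. In each new collection, prepare undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Divide every group between spreads and comet assays. The essential group is the one damaged and then recovered in the drug, since TUNEL still rises straight after damage in nocodazole.
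3. Stain spreads for SMC3 and SMC4. Record the fractions of cruciform bivalents and normal axes before reading intensity.
4. Run alkaline comets, in which lysis removes the dependence on enzyme access. Give these priority if oocytes are scarce. Add neutral comets for any claim about double-strand breaks, because alkaline conditions also reveal single-strand lesions.
5. For each assay and replicate, calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged). Claim faster repair only if the comets agree. Dim TUNEL with lasting tails and disorganised bivalents indicates undetected damage.
6. Measure the chromosome-to-pole ratio of phosphorylated MDC1. Expect nocodazole to blunt its rise after damage, since microtubules bring the repair-promoting CIP2A–MDC1–TOPBP1 complex to chromosomes. Add a taxol group as a contrast, because stabilised microtubules reduce structural disruption.

For now, report the lower signal as probable under-labelling. It does not demonstrate better repair, and you would need the comets to claim worse repair too.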